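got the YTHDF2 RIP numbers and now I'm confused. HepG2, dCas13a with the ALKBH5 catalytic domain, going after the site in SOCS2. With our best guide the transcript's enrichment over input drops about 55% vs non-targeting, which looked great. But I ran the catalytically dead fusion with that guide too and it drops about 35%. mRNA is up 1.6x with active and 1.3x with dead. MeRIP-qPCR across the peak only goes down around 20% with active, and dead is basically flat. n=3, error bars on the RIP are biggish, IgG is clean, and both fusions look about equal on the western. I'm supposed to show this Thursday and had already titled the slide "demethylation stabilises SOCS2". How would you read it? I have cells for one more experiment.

My best bet is that much of the effect comes from the fusion binding and obstructing YTHDF2, with a possible extra contribution from demethylation. Dead gives over half the response with no methylation change, and 55% versus 35% may be noise at n=3. I'd retitle the slide "Targeting SOCS2 reduces YTHDF2 association and raises its mRNA", since you haven't measured stability either.

The modest MeRIP drop doesn't rule out good editing, because neighbouring sites in the peak can mask it. Before Thursday, run SELECT at the site on leftover input RNA if you can get the oligos. Also plot individual replicates and compare active directly with dead.

I'd spend the cells on active and dead fusions, each with non-targeting and the current guide. Moving the guide off the site to avoid obstruction is tempting, but if yours is the short-linker LwaCas13a fusion, it seems to need the spacer over the methylated A, right where YTHDF2 binds. Add an offset guide only if one already demethylated in your screen. Split each replicate between SELECT and an actinomycin D chase (5 µg/ml, at 0, 1, 2 and 4 hours), skipping the noisy RIP.

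If only active lowers methylation, and it slows decay more than dead with the same guide, you can credit that extra stabilisation to demethylation. If both stabilise equally, binding is enough to explain it.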